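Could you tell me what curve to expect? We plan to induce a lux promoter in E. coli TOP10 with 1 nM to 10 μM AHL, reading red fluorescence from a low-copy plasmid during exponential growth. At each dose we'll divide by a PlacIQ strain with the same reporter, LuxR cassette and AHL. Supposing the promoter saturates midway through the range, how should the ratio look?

Your reference is dosed along with your sample, so I first asked whether it could respond. A denominator that moves bends the whole curve. In human cells, for instance, extra threonine transfer RNA can raise a GFP control and so mask a target gene's response.

The corresponding worry here is that LuxR plus AHL can repress the common reference J23101, inflating ratios and making a saturated promoter seem to keep climbing. But that requires a susceptible reference promoter. Yours is PlacIQ, which holds steady under LuxR and AHL in this strain with this kind of reporter.

Expect the ratio to rise and then flatten where the promoter saturates. Divide dose by dose as planned, and report the values as activity relative to PlacIQ.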